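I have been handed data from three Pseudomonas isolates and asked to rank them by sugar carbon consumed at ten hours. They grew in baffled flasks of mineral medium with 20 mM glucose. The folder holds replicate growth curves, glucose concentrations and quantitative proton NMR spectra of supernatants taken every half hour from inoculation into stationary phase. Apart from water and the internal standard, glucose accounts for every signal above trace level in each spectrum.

My first question is whether glucose that disappeared really left the medium. Aerated pseudomonads can turn it into gluconate or 2-ketogluconate, leaving all six carbons outside the cells. When that happens, I need the sum of all three compounds, and finding no glucose dehydrogenase in an annotation would not excuse me from measuring them.

Here, though, the spectra already answer the question. Both acids give proton NMR signals, and nothing besides glucose builds up. A clean final sample would leave room for an earlier peak that had since been consumed, but these samples cover the whole of growth at short intervals. Glucose loss is therefore a reasonable estimate of uptake, and I need no further assay.

For each flask, I will calculate 6 × (starting glucose − glucose at ten hours), with concentrations in mM, to get mmol carbon per litre. Then I will average by isolate and rank the means, leaving any pair unresolved if replicate scatter covers the difference. The column will be headed "sugar carbon consumed", which includes carbon respired as well as assimilated.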